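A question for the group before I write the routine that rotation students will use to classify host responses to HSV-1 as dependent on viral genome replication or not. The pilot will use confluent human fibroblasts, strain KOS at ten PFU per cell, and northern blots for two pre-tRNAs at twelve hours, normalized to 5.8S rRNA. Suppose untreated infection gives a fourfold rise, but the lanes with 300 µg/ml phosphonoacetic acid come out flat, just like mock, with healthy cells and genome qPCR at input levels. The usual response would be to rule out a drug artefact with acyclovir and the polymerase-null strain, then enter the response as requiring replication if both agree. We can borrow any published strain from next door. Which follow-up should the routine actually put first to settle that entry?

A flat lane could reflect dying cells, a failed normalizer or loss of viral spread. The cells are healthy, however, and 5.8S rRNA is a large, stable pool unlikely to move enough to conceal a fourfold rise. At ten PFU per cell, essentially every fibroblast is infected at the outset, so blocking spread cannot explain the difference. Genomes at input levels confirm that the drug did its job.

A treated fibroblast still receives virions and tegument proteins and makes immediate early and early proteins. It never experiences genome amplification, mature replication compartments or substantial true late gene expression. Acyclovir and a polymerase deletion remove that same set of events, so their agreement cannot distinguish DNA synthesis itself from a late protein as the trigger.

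All three blocks also leave only the incoming genomes as templates, so less viral RNA should accumulate overall. A response that merely needed enough viral expression could vanish each time. The entry therefore turns on whether the rise survives in an infection that transcribes heavily without copying its DNA.

An ICP4 mutant offers that separation. It fails to activate the early genes needed for replication, and it overproduces immediate early transcripts because ICP4 normally represses them. This makes it a useful test, but does not predict its result. Experimental evidence, so far limited, indicates that an ICP4 mutant raises pre-tRNAs much as wild type does, even though polymerase blocks prevent the rise. The amount of viral RNA is the suspected explanation and remains unproven.

The routine should put a KOS-derived ICP4 mutant first, at ten PFU per cell for twelve hours, beside mock, untreated KOS and the phosphonoacetic acid condition. Genome qPCR should confirm that the mutant stays at input, and total viral RNA should be compared by sequencing with spike-in normalization. A rise settles the entry as not strictly requiring replication. A flat result leaves dependence plausible, but unresolved unless a nonreplicating infection reaches the viral RNA level of one that induces the response.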